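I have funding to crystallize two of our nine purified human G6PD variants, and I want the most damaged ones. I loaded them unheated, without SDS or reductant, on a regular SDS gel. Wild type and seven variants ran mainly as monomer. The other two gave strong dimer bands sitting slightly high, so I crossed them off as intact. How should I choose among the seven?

Put those two back at the top. Working G6PD falls to roughly 70% monomer on this gel, whereas variants with impaired structural NADP+ binding can persist as a slow, dysfunctional dimer. Measure the top, middle and bottom bands near 116 kDa separately, along with the monomer. Subtract background and divide each by the sum of all four. More top dimer and less monomer than wild type marks a likely defect. Experience varies between labs, so confirm both candidates by activity and size-exclusion chromatography before setting up crystal trays.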